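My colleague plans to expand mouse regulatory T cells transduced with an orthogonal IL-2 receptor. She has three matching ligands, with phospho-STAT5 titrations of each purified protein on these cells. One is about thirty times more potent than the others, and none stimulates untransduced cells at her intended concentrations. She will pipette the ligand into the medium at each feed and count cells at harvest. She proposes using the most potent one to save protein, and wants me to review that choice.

Start by checking whether the cells will meet the ligand in the form in which its potency was measured. They will. Her titrations describe free protein acting on receptor-bearing cells, and each feed supplies free protein to those same cells.

The review would be different if she were encoding the ligand and receptor as one polypeptide. In cultured mouse regulatory T cells, a weak orthogonal IL-2 fused to its receptor can sustain growth while a far more potent variant on the same linker supports it poorly. Nobody knows why. Choosing such a fusion means trying both kinds of ligand on several linkers and following enrichment after cytokine withdrawal.

That reversal does not apply to soluble dosing, so it gives her no reason to revisit the weaker proteins or build a linker panel. Her curves already show which ligand works at the lowest concentration, and selectivity is adequate there. I would approve the plan as written: use the most potent ligand and set its dose from her titration.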